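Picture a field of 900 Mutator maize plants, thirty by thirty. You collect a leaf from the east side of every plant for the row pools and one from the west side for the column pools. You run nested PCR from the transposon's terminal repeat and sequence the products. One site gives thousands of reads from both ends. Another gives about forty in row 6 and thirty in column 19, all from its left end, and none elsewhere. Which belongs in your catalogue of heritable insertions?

You cannot judge by size or symmetry. Every junction amplifies with its own efficiency, and repeated cycling can bury one end of a real insertion. That behavior repeats from pool to pool, so look for replication. Sum whichever ends appear, normalize for pool depth, and ask whether the site exceeds background in exactly one row and one column. Our faint site does, and since opposite leaves rarely share a somatic event, we call it germinal and check the progeny. The abundant site faces the same test. Confined to one axis, it is probably somatic.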